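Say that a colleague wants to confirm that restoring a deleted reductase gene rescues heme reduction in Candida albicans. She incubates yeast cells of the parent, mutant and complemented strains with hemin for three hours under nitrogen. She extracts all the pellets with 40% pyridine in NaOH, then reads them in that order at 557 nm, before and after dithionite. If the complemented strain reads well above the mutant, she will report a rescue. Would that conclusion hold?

It would not hold on these readings. In 40% pyridine extracts of hemin-treated C. albicans, the ferrous signal rises as time passes. Her complemented strain is last in the queue, so waiting alone could lift it above the mutant. Shuffling the order would still leave inflated values. She needs to extract with 10% pyridine, which gives a fairly stable signal.

For the repeat, she should prepare same-day solutions of 10% and 40% pyridine in 0.2 M NaOH, leave out ferricyanide, and deoxygenate them for 1–2 hours. The work belongs in an anaerobic chamber, as a minute's exposure to air is enough to lose signal.

Each tube gets 5–10 OD600 units of washed cells and 5 µM hemin in 500 µL degassed phosphate-buffered saline (PBS), held at 30 °C. She should harvest tubes of all three strains at the start and at intervals over several hours. After spinning and discarding the liquid, she resuspends each pellet in 600 µL of the 10% solution. A workable routine is to allow 1–2 minutes, spin at full speed, and add 500 µL of supernatant to 125 µL PBS plus 375 µL of the 40% solution, for a final 20% pyridine.

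She then seals 900 µL in a cuvette before it leaves the chamber and records four 500–600 nm spectra within 15 minutes. A last spectrum follows the addition of 10 µL of 0.5 M dithionite in 0.5 M NaOH. With blank and baseline subtracted, 100 × A557 before dithionite / A557 after gives percent reduced.

Activity is the slope of that percentage against incubation time, which keeps the starting value, up to roughly 20%, from being counted as rescue. She should report complementation if the mutant's slope falls below the parent's and the restored gene brings it back toward the parental rate.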